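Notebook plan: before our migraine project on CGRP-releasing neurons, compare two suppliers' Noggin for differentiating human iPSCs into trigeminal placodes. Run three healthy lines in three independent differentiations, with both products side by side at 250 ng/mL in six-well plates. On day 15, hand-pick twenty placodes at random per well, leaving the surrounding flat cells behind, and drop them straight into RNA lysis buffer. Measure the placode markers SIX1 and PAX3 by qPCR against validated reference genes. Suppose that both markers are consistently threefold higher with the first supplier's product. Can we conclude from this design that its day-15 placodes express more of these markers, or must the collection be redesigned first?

Hand-picking is the step that invites objection, because it discards information about how much of each well became placode. That would be fatal to a claim about differentiation efficiency. The proposed claim, however, concerns expression within the placodes, and collecting those structures samples the right material. Lysing whole wells would mix placode abundance with expression and answer this question less well.

The strongest rival explanation is unequal carry-over of flat cells. If one product gave smaller or less sharply bounded placodes, its samples might contain more marker-poor RNA, lowering both markers together. But to produce a threefold difference by dilution alone, about two-thirds of that RNA would have to come from contaminating cells, even with the other samples perfectly clean. That is hard to credit, consistently, when the surrounding cells are deliberately left behind. A different cell mixture inside the placodes is possible, but would still mean that those placodes express more of the markers.

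Selection of attractive specimens is addressed by picking at random, and pooling twenty dampens individual variation. Larger placodes would supply more RNA, but validated reference genes correct for input. Immediate lysis leaves little opportunity for handling to change transcription, and there is no dissociation or replating step to favour particular cells. A peculiar line or a lucky batch cannot readily explain agreement across three lines and three independent differentiations run side by side.

Equal masses of the two products may have different activity, and one may advance development faster. Either could cause the difference without making it false. The conclusion is already confined to day 15 at the tested concentration, and makes no promise about later CGRP release.

Keep the collection as designed. A consistent threefold difference would justify concluding, with good confidence, that day-15 placodes made with the first supplier's Noggin at 250 ng/mL express more SIX1 and PAX3 mRNA.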